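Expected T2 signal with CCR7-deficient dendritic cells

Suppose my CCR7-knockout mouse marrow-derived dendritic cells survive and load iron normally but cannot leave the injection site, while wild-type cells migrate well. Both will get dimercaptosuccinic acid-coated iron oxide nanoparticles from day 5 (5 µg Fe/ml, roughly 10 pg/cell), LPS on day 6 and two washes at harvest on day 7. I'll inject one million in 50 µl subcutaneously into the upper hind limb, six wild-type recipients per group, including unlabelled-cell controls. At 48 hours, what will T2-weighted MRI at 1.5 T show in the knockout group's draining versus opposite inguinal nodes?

The knockout group's draining and opposite inguinal nodes should look essentially alike, resembling those of unlabelled-cell controls. The injection site will be strongly dark, while wild-type cells should darken their draining node.

Node darkening requires iron delivery, and your knockout cells keep their roughly 10 µg at the depot. Could free particles drain there independently? Two washes should leave roughly a nanogram or less of medium-derived iron in the injection, whereas even 1% of wild-type cells migrating would deliver about 100 ng. Because the knockouts survive, there should also be little debris for host phagocytes to carry. Neither route is likely to produce visible darkening at 1.5 T within 48 hours.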